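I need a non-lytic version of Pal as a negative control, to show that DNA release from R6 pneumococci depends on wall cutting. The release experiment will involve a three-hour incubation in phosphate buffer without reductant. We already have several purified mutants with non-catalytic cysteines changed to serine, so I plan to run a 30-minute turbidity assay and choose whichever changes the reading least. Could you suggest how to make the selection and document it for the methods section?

Your selection could hand you a control that lyses the cells halfway through the real experiment. Without reductant, Pal mutants of this kind leave pneumococci largely intact for an hour or more, after which turbidity falls rapidly. By three hours at least one kills about as well as wild type. It would look ideal at 30 minutes, and if it later released DNA, you could wrongly conclude that release doesn't need wall cutting.

I would assess the candidates this way.

1. Test all the mutants and wild type at the same concentration, using the dose and buffer of your release experiment, because both influence the lag. If you haven't fixed these, 5 μg/ml in phosphate buffer at pH 6.8 and 37°C works for Pal on R6.
2. Include a suspension with no enzyme and read it for the entire run. Untreated pneumococci lose turbidity too, so you need it to interpret a late decline.
3. Record for the full three hours, however flat a candidate looks at first. This is the decisive step, and that duration works for the slow Pal mutants. A late drop well below the untreated suspension disqualifies the candidate.
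4. Correct the traces for control decay, and examine the uncorrected ones too, as the correction can distort where a curve finishes.
5. Fit each completed drop to a Boltzmann sigmoid. Document lag and maximal rate separately, since a single final value would hide the delay that distinguishes these mutants from wild type.
6. If you also intend to say that the control leaves cells alive, count viable cells at three hours against enzyme-free cells of the same age.

Should a candidate track the untreated suspension throughout, describe it as causing no detectable lysis within three hours at your dose, and avoid the word "inactive". Use it only for incubations within those conditions. If every candidate eventually lyses the cells, reject the whole set as negative controls.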